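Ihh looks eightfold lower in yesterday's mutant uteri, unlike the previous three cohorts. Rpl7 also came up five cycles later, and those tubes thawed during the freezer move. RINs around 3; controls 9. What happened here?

The mutant RNA almost certainly degraded when those tubes thawed, so the eightfold drop in Ihh is not interpretable. A RIN of 3 against 9 shows extensive fragmentation, and a five-cycle delay in Rpl7 means roughly 30-fold less amplifiable template, assuming equal input. Normalization cannot rescue this, because transcripts and amplicons are lost at different rates. Your three earlier cohorts remain the best evidence.

What you can recover depends on what thawed. If it was tissue, endogenous RNases will have damaged the whole piece, and extracting it again will not help. If it was purified RNA, which usually survives a brief thaw, suspect a long warm period or RNase carryover as well. In that case, any tissue that stayed frozen should still be usable.

The quickest way forward is to extract an unthawed piece from the same mutants alongside a control and check integrity before making cDNA. If both are good, repeat the qPCR. If the mutant RNA is still poor, look at collection time and handling, and if both are poor, replace the extraction reagents. Aim for RINs of at least 7, use equal RNA input in one reverse transcription batch, and add a second reference such as Rplp0. Reference Cts should agree between groups within about a cycle.

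Without backup tissue, collect a new cohort with matched controls. Match the stage and time of day closely, since Ihh is progesterone responsive and peaks shortly before implantation. If these animals are irreplaceable, random priming and amplicons of 70 to 100 bases may give a rough answer, but only against similarly degraded controls. In situ hybridization on a fixed piece would be more convincing.

Record the thaw and exclude these samples on RNA quality, and check anything else from that box before using it. Next time, split each uterus between two tubes stored separately, with one piece soaked overnight in RNAlater at 4°C before freezing so it can tolerate a thaw.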